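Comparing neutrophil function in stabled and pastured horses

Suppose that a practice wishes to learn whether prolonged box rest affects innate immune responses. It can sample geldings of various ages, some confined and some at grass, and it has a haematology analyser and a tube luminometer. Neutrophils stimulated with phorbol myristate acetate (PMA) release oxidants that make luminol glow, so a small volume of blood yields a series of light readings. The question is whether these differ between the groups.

The most consequential choice is how long to record. Under the conditions below, equine blood peaks at about 50–60 minutes, compared with 10–15 minutes in pigs, deer, badgers and bears. A half-hour schedule suited to those animals ends during the equine rise. It underestimates peak and total output and cannot separate delay from weakness.

1. Specify the primary analysis before sampling, since raw readings, corrected curves and areas can lead to different conclusions.
2. Collect heparinized blood, obtain a neutrophil count from the same draw, and begin within 30 minutes.
3. Mix 90 µl of 10⁻⁴ M luminol with 10 µl of blood and 10 µl of 10⁻⁵ M PMA, giving about 0.9 µM PMA. Prepare a control tube with buffer in place of PMA.
4. Hold the tubes in darkness at 37.5 °C and **read every 5 minutes for at least 90 minutes**.
5. Plot the first few horses before proceeding. Each curve must turn downward. Lengthen the recording if its highest value lies near the end, and repeat this pilot after changing species, temperature or PMA concentration.
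6. Divide each reading by the neutrophil count, because brightness depends on cell number as well as activity.
7. Compare entire curves in a mixed model containing housing, time and their interaction, with a random intercept per horse and autoregressive errors. Assess age as a covariate by AIC or BIC, as older horses appear to produce more light per cell.
8. Present peak height and area as secondary measures. They are strongly correlated and do not provide independent confirmation.

The expected timing is a starting estimate that is not well established in healthy horses. It may partly reflect the protocol and should not be assumed for isolated neutrophils or other stimulants. The connection with stress is also preliminary, so a lower curve alone does not show that confinement is stressful.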